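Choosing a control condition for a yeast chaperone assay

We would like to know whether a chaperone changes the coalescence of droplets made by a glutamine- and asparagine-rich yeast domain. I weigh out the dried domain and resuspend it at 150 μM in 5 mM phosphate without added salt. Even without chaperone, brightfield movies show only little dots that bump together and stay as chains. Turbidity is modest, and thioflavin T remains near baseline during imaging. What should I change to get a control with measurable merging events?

Lower the protein concentration first. Small dots and modest turbidity make it tempting to add more, and the equilibrium relation seems to agree: droplet volume fraction equals (C − Csat)/(Cdense − Csat), using the total, saturation and dense-phase concentrations. But that relation does not tell you whether droplets merge. An aggregation-prone domain resuspended at high concentration can get trapped as many tiny, weakly scattering droplets, so you may already be well past the useful range.

For a quick check, mix a fresh sample with an equal volume of your phosphate buffer and follow it for five to ten minutes. If the dots enlarge or the suspension gets milkier, you probably overshot. They may need another dilution before they coalesce.

Next, prepare fresh samples at, say, 5, 10, 20, 40 and 80 μM, extending downward if even the first contains droplets. Equalize their final pH, because your weak buffer may not absorb the purification acid that comes with the powder. Stagger preparation so that every movie starts at the same sample age. Your control should be the condition with large droplets and the highest share of encounters that end in a single sphere, whether or not it is the most turbid.

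Keep running thioflavin T and finish filming before it takes off. A flat signal alone does not exclude every kind of aggregate, but together with growth on dilution it favors stalled droplets.

RNA is another option, with 20 ng/μL yeast RNA a reasonable first try. Use it only if it will not confound the chaperone's effect, and assess it by imaging, as turbidity may barely move.

This advice extrapolates from slim evidence on a human domain, with no established mechanism, so let your own series decide. Redo it for a new construct or preparation, or if the chaperone's storage buffer shifts the salt or pH.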